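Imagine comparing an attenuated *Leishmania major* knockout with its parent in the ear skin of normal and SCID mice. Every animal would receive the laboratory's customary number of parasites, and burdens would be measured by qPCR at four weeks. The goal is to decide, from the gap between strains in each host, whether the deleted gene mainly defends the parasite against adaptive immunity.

First measure the SCID gap in small groups at two inocula, the customary one and one tenfold smaller. The reason follows from how a burden could arise.

Suppose that SCID burden is min(K, d × g), where d is dose, g is net expansion and K is the tissue's capacity. The mutant expands by f × g, with f below one. When d × f × g exceeds K, both strains read K and the defect vanishes. When d × g is below K, their ratio is f. Equal burdens therefore need not imply equal fitness.

This ceiling is only a hypothesis, and adaptive immunity could really contribute to clearing a mutant. Masking itself is known just anecdotally, in a *Borrelia* adhesin mutant that ties in SCID mice near 10^4 organisms and lags near 10^3. For *Leishmania*, the pilot must tell you.

Look for reliable parent infection with clearly fewer knockout parasites. Give both hosts the customary dose if both inocula show this, or the smaller if only it does. If neither does, move toward the parent's infectious threshold before inferring immune defense.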